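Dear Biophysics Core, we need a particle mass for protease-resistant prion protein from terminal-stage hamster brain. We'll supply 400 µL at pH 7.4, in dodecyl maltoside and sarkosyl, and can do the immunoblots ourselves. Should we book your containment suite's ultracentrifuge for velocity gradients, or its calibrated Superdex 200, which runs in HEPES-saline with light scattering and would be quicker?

Dear colleague, on the column your particles would meet a large surface just as they lose the detergent that keeps them dispersed. Material in that position can adsorb, and then its exit time reflects whatever frees it. Here that would probably be your own micelles, following behind at about 70 kDa. You could end up publishing dimers to tetramers for something far bigger.

Prions treated this way can peak just after BSA, and scattering may falsely agree, because micelles can outnumber them ten thousandfold. Not every lab sees this, so check it on your preparation. Late-disease material like yours is mostly large multimers, with estimates running from 200 kDa to several megadaltons between labs. Small oligomers can predominate early in infection or after in vitro amplification.

Please book the ultracentrifuge. Run sucrose gradients alongside monomer and size standards, with detergent in one. Match the sample's density to the top of the gradient, so that particles can't concentrate and reaggregate at the interface. If you also try the column, sediment its peak fraction too. Report the sedimentation bound, together with the source, disease stage and standards.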